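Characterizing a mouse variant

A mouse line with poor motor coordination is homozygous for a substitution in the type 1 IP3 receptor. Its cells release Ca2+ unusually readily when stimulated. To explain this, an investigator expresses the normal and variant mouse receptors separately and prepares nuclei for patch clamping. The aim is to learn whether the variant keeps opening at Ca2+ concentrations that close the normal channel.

Compare the channels at about 100 µM Na-ATP and 1 µM IP3 without Mg2+, extending measured free Ca2+ through 30, 100 and 300 µM. This ATP level is near the type 1 receptor's EC50. Although 5 mM ATP seems a good way to ensure activity, it is saturating and can completely hide defective inhibition, which changing IP3 will not reveal. Keep 5 mM as a second condition. Look for higher variant open probability where normal activity falls. Evidence for masking comes from one human site, so let the two ATP conditions show whether it applies here.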